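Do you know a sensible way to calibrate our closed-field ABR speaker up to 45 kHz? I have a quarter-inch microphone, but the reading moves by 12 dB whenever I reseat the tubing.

Build a rigid coupler that fixes the tube and microphone in the same positions every time. At 45 kHz the wavelength is under 8 mm, so a millimetre of movement among standing waves can explain your 12 dB.

1. Drill or print a cavity approximating your animal's ear canal, with a hard stop for the ear tip, an O-ring seal and the diaphragm where the eardrum would be. Keep the tubing short and clamped.
2. Check that the microphone covers 45 kHz. Use a pressure-field type or apply the manufacturer's correction, usually with the grid removed, and set its sensitivity with a 1 kHz calibrator.
3. Play your actual test frequencies at around 80 dB SPL, sampling at about 192 kHz or more, and save a voltage correction for each. Check for distortion at maximum output.
4. Reseat five times, aiming for agreement within 2 to 3 dB.

If it still wanders, overlay sweeps from each seating. Low-frequency loss means a leak, shifting high-frequency notches mean changing depth, and a drop throughout suggests a kink or blockage. Shorten or lightly damp the tube instead of boosting a deep notch.

Use the same insertion stop in the animal, since ears have the same problem. If the highest frequencies remain unreliable, test them free field, calibrated at the pinna with the other ear plugged.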